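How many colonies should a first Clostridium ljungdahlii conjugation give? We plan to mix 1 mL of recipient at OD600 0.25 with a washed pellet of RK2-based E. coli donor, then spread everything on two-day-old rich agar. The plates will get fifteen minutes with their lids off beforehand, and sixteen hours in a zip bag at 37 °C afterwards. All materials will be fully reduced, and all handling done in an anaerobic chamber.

Best answer: Oxygen is the usual fear, but reduced materials and chamber handling take care of that.

Look instead at how much liquid surrounds a process that depends on physical contact. Cells in a film of water can float apart, whereas cells on an absorbent surface are stranded against their neighbours. That is probably why some transfer systems work so much better on dry surfaces.

You are putting a whole millilitre on young agar and then preventing evaporation. Fifteen open minutes may remove surface droplets, but are unlikely to make the gel absorbent. You also have about a fortieth of the recipient cells I would use, for an event that reaches roughly two cells per million when things go well. Expect few colonies or none, varying between attempts, which could easily persuade you that your strain won't accept the plasmid. I can't give an exact penalty for the moisture, because the evidence is too narrow.

Treat water on the plate as a major variable. Age antibiotic-free 1.5% agar plates for two weeks, or keep them inverted and unsealed at 37 °C for a day or two, and make sure they are anaerobic before use. Harvest 40 mL each of recipient and donor, wash the donor in anaerobic medium, and combine the pellets in as near 100 µL as you can. Spread that, skip the bag, and let it dry completely during your sixteen hours.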